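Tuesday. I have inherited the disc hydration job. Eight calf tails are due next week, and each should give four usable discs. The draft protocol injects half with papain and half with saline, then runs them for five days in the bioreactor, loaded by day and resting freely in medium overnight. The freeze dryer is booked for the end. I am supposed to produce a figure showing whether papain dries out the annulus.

With only two groups, I couldn't tell which one had moved. Saline discs may soak up medium in the outer annulus, making papain discs look dry even at native hydration. I need to randomize each tail's discs three ways, with one group sampled on dissection day. Reports of this swelling are inconsistent, so I'll first compare fresh and saline discs in our rig and check my numbers against that.

I'll wash everything identically and harvest all cultured discs after overnight recovery. I'll weigh about 50 mg each of outer annulus, inner annulus and nucleus immediately, dry to constant mass, and use 100 × (wet − dry)/wet.

The figure needs all three pairwise differences per region, accounting for calf, with multiplicity-adjusted intervals. Papain below fresh means dehydration. Saline above fresh with papain matching fresh means papain discs lacked the swelling, which wouldn't prove protection. If they move in opposite directions, I'll report both. I must fix the margin now, since a match requires the whole interval inside it.

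I'll also save medium and dried tissue for glycosaminoglycan, because water says little about digestion.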